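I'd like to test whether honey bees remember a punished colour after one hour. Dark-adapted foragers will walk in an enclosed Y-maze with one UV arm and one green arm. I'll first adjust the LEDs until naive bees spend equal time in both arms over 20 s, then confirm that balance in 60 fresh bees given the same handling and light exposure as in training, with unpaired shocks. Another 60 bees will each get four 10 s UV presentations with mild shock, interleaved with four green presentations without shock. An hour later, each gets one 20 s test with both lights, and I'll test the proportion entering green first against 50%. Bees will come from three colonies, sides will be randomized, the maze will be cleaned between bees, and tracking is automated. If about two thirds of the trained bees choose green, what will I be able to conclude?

Forty green choices out of sixty would be unlikely from a fair coin, with a confidence interval of roughly 54% to 78%. The difficulty is whether bees that learned nothing would behave like a fair coin on their first entry.

Your lights are cues, but they also pull a dark-adapted bee towards them, and they change her sensitivity while she looks at them. Her first turn may depend on which light is more attractive in the opening second or two. Her time in each arm over 20 seconds also reflects adaptation, walking speed and how long she lingers at the LED. Two thirds of bees could enter green first, wander into UV and still divide their time evenly. You would have balanced one behaviour and tested another.

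Training could shift that first turn too. Repeated UV exposure may change sensitivity, and shock may alter attraction to light without any association forming. Your unpaired bees receive both, so they are the right control, but their equal dwell times won't establish a 50% baseline for first entries. Shock can also release alarm pheromone, although cleaning and randomized sides make odour an unlikely source of a consistent green bias. Automated tracking deals with scorer bias, and three colonies guard against one peculiar hive.

As written, then, you could conclude that trained bees tend to enter green first, but you couldn't yet attribute that to memory. I'm sure of that gap, though I can't tell you whether the starting bias will turn out to be large.

Fortunately, the tracks you already plan to collect contain what you need. Test the unpaired bees after the same one-hour wait, and make the main analysis a comparison of first entries between paired and unpaired groups. Two thirds against one half with 60 bees each would be only suggestive, so plan on about 140 per group if that is the effect you expect. If the unpaired bees also choose green two thirds of the time, you have no evidence of learning. If the paired bees clearly exceed them, you can conclude that they remembered which light was punished.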